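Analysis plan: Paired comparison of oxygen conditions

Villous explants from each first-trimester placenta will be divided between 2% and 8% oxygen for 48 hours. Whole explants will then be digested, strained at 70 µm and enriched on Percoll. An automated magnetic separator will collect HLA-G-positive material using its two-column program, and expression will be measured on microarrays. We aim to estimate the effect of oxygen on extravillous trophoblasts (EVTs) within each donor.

The conventional approach is to lyse each positive fraction and test paired differences, but this treats everything the instrument collects as EVTs. Digested villi also yield syncytiotrophoblast fragments that stain weakly for HLA-G and may persist through both columns. If oxygen alters how readily the syncytium breaks up, unequal carryover will resemble gene regulation. Pairing by donor cannot correct that.

We will therefore examine every positive fraction microscopically before extraction. In a Hoechst-stained aliquot, we will record the diameters and nuclear counts of several hundred objects. The remaining suspension will be spread in a dish, and the large multinucleated bodies will be withdrawn by micropipette, leaving the smaller mononucleated EVTs. Lysis will proceed once a fresh count finds no fragments among 600 objects.

Carryover is uncertain for cultured explants and this instrument, so we will report initial fragment frequencies by condition. Removed fragments will be profiled as a reference, and cleaned samples should show much lower CGB-family expression. We will then estimate oxygen effects with donor as a blocking factor.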